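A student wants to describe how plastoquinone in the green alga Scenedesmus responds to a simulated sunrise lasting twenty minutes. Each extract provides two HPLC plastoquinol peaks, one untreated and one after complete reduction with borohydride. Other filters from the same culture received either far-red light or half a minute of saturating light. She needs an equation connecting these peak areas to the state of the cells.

Extraction mixes all cellular plastoquinone, so the untreated peak divided by the borohydride peak gives the total reduced fraction, F.

Let a be the rapidly accessible share, x its reduced fraction, and s the reduced fraction in storage. Then F = ax + (1 − a)s.

Ideal references set x to zero or one while storage stays at s₀. Thus F_ox = (1 − a)s₀ and F_red = a + (1 − a)s₀. Substitution gives:

100 × (F − F_ox)/(F_red − F_ox) = 100x + 100(1 − a)(s − s₀)/a.

The customary reading, 100x, therefore holds only if storage stays unchanged. With a near 0.3, any storage change is magnified more than twofold. A matching DBMIB control supports x = 1 in the reference but says nothing about s twenty minutes later.

In Chlamydomonas, minutes of moderate light can drive this expression well above 100%, with storage exchange the probable but unproven cause. Scenedesmus needs its own check, using a time course at fixed intensity and total plastoquinone per cell. The student should report F and both references first, then give the normalized value as an uncapped index.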